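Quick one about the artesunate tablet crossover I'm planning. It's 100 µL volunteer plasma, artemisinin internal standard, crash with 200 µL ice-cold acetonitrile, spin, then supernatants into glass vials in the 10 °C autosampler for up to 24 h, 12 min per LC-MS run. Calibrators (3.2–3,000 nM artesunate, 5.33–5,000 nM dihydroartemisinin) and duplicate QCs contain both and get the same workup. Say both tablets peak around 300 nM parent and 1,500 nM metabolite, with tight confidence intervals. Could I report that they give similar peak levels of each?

I'm thinking about what an acetonitrile crash assumes: ordinary plasma, in which the drug survives as well as it does in the calibrators. These drugs carry an iron-sensitive peroxide, and in haemolysed or malaria patient plasma, organic solvent can expose them to haem and cause large losses that clean QCs miss. Your volunteers are presumably healthy, though, so their plasma should resemble the calibration matrix. I'd flag visibly haemolysed tubes, but I wouldn't expect widespread loss.

Then I wonder about artesunate hydrolysing to dihydroartemisinin during the wait. Precipitation removes most esterase activity, and cold, mostly organic supernatant slows chemical hydrolysis. Even a 10% conversion would remove 30 nM of parent and add just 2% to the metabolite, affecting both tablets alike if each volunteer's periods run together. Substantial conversion would show up as low parent in QCs placed late in the run.

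Both peaks also sit comfortably within your calibration ranges. So yes, with blood promptly chilled and separated and QCs passing, I'd report similar peak levels of both compounds, giving each Cmax geometric mean ratio and its 90% confidence interval against the usual 80–125% limits.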